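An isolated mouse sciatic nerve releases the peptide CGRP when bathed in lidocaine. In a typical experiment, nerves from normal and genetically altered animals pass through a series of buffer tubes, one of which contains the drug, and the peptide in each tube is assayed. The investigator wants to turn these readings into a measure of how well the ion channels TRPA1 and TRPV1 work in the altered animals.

Write the peptide in the stimulus tube as B + C + N, where B is baseline leakage, C is channel-dependent release and N is drug-evoked release by other routes. Subtracting the preceding tube removes B, leaving R = C + N. Thus R measures channel function only when N is negligible.

That condition holds at 10 mM lidocaine. Without both channels, release disappears, and without either one it drops by over 90%.

At 30 mM the condition fails. N becomes substantial, drawing partly on intracellular calcium, while total wild-type release declines. Normal and knockout values converge, so the stronger stimulus erases the contrast. Baseline subtraction cannot help, because N arises only during stimulation.

It follows that you should use 10 mM at pH 7.4, stimulate each nerve once for five minutes at 32°C, calculate R and compare genotypes by Mann–Whitney test. Near-total loss cannot identify which channel failed.

The concentration at which N emerges is unknown. Before adopting another, check that double-knockout nerves stay silent there.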